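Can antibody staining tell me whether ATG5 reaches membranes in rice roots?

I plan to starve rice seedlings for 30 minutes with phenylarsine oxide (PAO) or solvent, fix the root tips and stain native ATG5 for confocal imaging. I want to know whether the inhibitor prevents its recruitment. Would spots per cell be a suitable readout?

Your readout registers ATG5 only where it is concentrated enough to form a spot. In starved Arabidopsis roots given PAO, tagged ATG5 looks cytosolic while actually accumulating in the crude membrane pellet. Native rice ATG5 may behave differently, so test it.

Lyse unfixed roots treated exactly like those you stain. Clear twice at 1,600 × g for 15 minutes, then spin at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for ATG5 and for membrane and soluble markers. Assess ATG8 lipidation separately on a 13% gel with 6 M urea, identifying the band with an atg5 null.

Include unstarved roots with and without PAO, and add 1% Triton X-100 to half of each lysate before the fast spin. Retained ATG5 supports membrane association if it depends on starvation and dissolves along with the membrane marker.

If spots and pellet signal both drop at constant total ATG5, conclude that recruitment or retention is impaired. If only the spots drop, report both results with the lipidation data and leave the blocked step unnamed.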